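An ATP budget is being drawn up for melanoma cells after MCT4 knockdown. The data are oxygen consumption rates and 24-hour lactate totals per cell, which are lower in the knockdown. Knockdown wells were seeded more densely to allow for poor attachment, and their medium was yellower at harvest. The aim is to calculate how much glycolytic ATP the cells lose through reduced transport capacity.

Yellower medium suggests lower intracellular pH, which itself slows glycolysis. Glycolytic ATP roughly equals lactate flux, and flux = permeability × gradient, so accumulating lactate can cancel lost permeability. The deficit therefore cannot yet be assigned to transport.

Repeat with matched density and strong buffering, tracking intracellular pH. Measure permeability as initial efflux divided by [H⁺]in[lactate]in during lactate washout. Assign the loss to export if sustained flux falls proportionally at constant intracellular pH. Compensation varies between labs and lines (pancreatic output can recover, while breast output may not), so check yours.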